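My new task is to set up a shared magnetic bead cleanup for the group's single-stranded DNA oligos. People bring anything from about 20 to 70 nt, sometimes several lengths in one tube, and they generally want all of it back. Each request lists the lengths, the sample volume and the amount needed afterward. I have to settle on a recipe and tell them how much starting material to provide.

The customary shortcut is to add isopropanol to about 40% and budget for a moderate loss, but that throws away most DNA below 40 nt. Binding falls so sharply with length that I must set the recipe by the shortest strand someone wants.

With PEG fixed at 7.5%, I can use 44% isopropanol for strands near 60 nt. A 37-mer needs at least 51%. A 30-mer returns only a little over half even at 54.5%, and I should warn anyone with a 20-mer that most will be lost regardless.

My worksheet will take sample volume X and isopropanol percentage Q and calculate the total, V = X/(0.625 − Q/100). I then add 0.375V of beads (20% PEG, 2.5 M NaCl) and QV/100 of pure isopropanol. Required input is the amount needed divided by fractional recovery, worked out separately for every length.

These expectations rest on a single bead formulation. I will check ours with individual oligos, reading input and eluate on the fluorometer at Q and three points above and below, then run mixtures on a gel. RNA, duplexes and modified oligos will need their own calibration.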